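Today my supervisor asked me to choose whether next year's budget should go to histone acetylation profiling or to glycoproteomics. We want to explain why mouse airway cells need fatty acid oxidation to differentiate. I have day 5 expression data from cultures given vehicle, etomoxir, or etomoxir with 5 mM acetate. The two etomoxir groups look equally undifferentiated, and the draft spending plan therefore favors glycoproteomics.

This choice rests on a rescue that may have been unable to succeed. Acetate at 5 mM can halt differentiation even while supplying acetyl-CoA. Before funding either assay, I will test acetate alone and, if markers fall, retry the rescue at a dose that spares them.

I will also block SLC25A1 or ATP citrate lyase without etomoxir. Poor ciliation in healthy cells would keep the acetylation project in contention. Because results conflict across labs, I will believe a null only after confirming depletion in our cultures and trying knockdown or BMS-303141.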